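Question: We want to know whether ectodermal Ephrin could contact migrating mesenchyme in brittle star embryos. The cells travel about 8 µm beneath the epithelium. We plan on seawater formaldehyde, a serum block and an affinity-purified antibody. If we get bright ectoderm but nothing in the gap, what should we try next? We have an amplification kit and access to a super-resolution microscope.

Best answer: Both of those would examine the same preparation, and it would be your only evidence that the gap is empty. Chemical preservation is selective, and no detector recovers what it has removed. X-ray users meet a similar pattern when embedding muscle in one methacrylate resin: collagen's signature can go missing, for reasons still unexplained, while the muscle filaments remain detectable.

Your bright ectoderm would likewise vouch only for itself. If fine processes span the gap in life, you could wrongly rule out contact.

I'd change the fixative first. Sea urchin ectoderm carries most of its Ephrin signal on cytonemes, basal threads reaching up to 15 µm. Standard formaldehyde and methanol lose these while leaving persuasive tissue staining, but PEM fixative keeps them, probably by removing calcium and steadying the cytoskeleton. Brittle stars may differ, so test it.

Drain spare embryos well and give them 20 minutes in at least 20 volumes of fixative, starting with 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Compare them with seawater-fixed siblings using phalloidin. If threads appear only with PEM, repeat your Ephrin stain that way.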